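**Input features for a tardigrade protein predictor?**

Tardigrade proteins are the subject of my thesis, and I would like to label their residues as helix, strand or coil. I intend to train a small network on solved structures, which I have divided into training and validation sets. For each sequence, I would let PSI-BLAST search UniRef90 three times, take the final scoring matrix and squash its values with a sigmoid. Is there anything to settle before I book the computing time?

**Best answer**

Settle which matrices to keep. Each round yields a profile that scores all 20 amino acids at every position. In SecNet, a convolutional predictor of eight structural states, the first two profiles together give nearly two percentage points more accuracy than the third alone. Dropping the sigmoid is worth about half a point there.

If your network behaves similarly, you would be searching longer for poorer labels. However, labs get differing results, and the benefit for three states is unsettled, so run a pilot.

Search a subset with `-num_iterations 3 -save_each_pssm -save_pssm_after_last_round`, writing the matrices with `-out_ascii_pssm`. Where a search converges early, reuse its final matrix. From the log-odds columns, prepare round 1, round 3, and rounds 1 and 2 side by side, which gives 40 values per residue. Train on each with and without the sigmoid, using a few random seeds.

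Score everything on identical validation proteins, and bootstrap the paired differences over proteins to gauge noise. Book your time for whichever input wins beyond that noise, taking the cheaper one in a tie.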